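Gaussian process fitting is used to recover a smooth energy curve from noisy simulations. If its noise allowance is pinned at sampling error, it can explain other discrepancies only by making the curve rougher. More generally, denying a model one kind of variation makes it misuse another.

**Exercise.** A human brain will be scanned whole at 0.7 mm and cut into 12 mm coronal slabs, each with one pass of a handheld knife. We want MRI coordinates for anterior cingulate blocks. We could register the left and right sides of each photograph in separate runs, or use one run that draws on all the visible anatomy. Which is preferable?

**Solution.** A single smooth fit rules out any abrupt depth change between the sides, so any such change must be expressed some other way. The enforced smoothness acts like the pinned noise, and in-plane distortion like the roughened curve. Cingulate blocks would be assigned to anatomy from the wrong level. Unlike the energy fit, this one needs different geometry, and a larger noise allowance would not supply it.

Choose separate runs. One knife pass does not ensure one MRI surface, since the fissure changes width and the hemispheres probably slide lengthwise. With each 3D hemisphere mask, fit rigid, affine and in-plane transformations, then optimize all three displacement components at about 32 points. Depth shifts can reach about 6.5 mm, so avoid a 3 mm bound. Blend the two mappings. A smooth weighting across the midline is reasonable but untested, so check callosal alignment and the absence of folding.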